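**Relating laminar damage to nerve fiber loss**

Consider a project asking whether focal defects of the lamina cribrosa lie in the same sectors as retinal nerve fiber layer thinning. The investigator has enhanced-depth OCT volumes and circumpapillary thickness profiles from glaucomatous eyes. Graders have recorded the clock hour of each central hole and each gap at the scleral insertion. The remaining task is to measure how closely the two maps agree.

The peripheral entries need verification before any agreement is calculated. Conventional OCT registers only the polarization component that matches its reference beam. Because birefringent sclera alters polarization, an intact insertion may show a nearly vertical dark band, placing a false defect on the map. Averaging, vessel exclusion, and confirmation on adjacent or en face sections cannot rule this out.

The deciding test is whether the gap survives polarization-independent imaging.

1. Acquire a dense volume of each suspect eye with polarization-diversity detection, which records two orthogonal channels. A swept source does not guarantee this capability.
2. With the reference powers balanced, use the complex signals to form a conventional-like image, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|².
3. Where shadows hide the lamina, convert both to attenuation using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity below the pixel, and Δ is axial pixel spacing. This conversion alone leaves birefringence artifacts in place.
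4. Identify the graded gap in the conventional-like image first, so that a mismatched slice is not mistaken for a disappearance.
5. Examine the identical polarization-independent slice. Remove gaps that fill in from the map, and retain those that persist once shadowing is excluded. Confirm each decision on paired en face views.

When only conventional scans exist, state the device and describe marginal gaps as suggestive of focal defects, adding that birefringence artifact could not be excluded. Tabulate central holes separately, and recalculate agreement with some marginal gaps reclassified. Variation with beam angle or device raises suspicion, although this check is unvalidated and stability is no proof of damage.

Limited evidence suggests that artifacts are a minority, but their frequency may depend on the instrument, so no fixed discount is justified. They have not been shown to imitate central holes, and images that are already polarization-independent are unaffected.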